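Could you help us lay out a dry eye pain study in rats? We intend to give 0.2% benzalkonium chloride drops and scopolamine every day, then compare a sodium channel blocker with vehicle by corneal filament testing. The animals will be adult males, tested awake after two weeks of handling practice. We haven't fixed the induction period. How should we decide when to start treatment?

Restraint stress is what most people would ask about, but your handling practice should keep that small.

I would look harder at the fact that your inducing agent damages the surface whose responsiveness you measure. In such a preparation, early injury may hide the sensitivity that develops later, and one time point cannot tell you which state you have.

Guinea pigs on these two agents are almost numb around day 10, probably from acute injury, and hypersensitive by day 21 with no change in dosing. Whether rats do this is only a suspicion. If they do, an early test could make you abandon a workable model as denervated.

Run a pilot for at least three weeks, with saline controls, veterinary oversight and humane endpoints. Take slit-lamp and filament readings before induction and then, say, twice weekly, without dropping the dose merely because blinking fades. Look for a period when edema and ulcers have largely gone, dry eye persists and sensitivity exceeds control values. Day 21 is the guinea pig baseline, but let the pilot set yours, and keep inducing throughout treatment.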